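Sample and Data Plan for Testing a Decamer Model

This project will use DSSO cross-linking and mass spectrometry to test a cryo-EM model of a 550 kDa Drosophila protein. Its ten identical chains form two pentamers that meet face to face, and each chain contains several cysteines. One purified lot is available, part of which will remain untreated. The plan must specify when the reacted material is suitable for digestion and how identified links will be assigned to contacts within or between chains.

Suitability will be decided by assembly in solution. Screening by native gel alone could waste the lot, because DSSO-treated complexes with weak interfaces can dissociate during the run while otherwise remaining intact. Evidence for this comes from very few proteins, so we will test any apparent dissociation without presuming it false.

1. Quenched and untreated samples will be compared by native PAGE. New pentamer bands will be logged as unconfirmed.
2. Both samples will undergo size-exclusion chromatography on the same column, in physiological buffer and at similar concentrations. This is the deciding measurement. The resin must separate decamer from 275 and 1,100 kDa species. Untreated decamer will mark the expected position, as shape makes mass calibration unreliable. If it dissociates on the column, we will use another solution method, such as analytical ultracentrifugation, at the working concentration.
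3. A treated peak matching the control will proceed to digestion, even if it yields pentamers on a second native gel. This match does not establish an unaltered conformation.
4. If earlier or later peaks emerge, only clearly separated decamer fractions will proceed. We will abandon the lot only if these contain too little protein.
5. Reducing and nonreducing SDS gels, each with untreated controls, will distinguish disulfides from DSSO links. Neither loss of monomer nor a prominent ten-chain band is required. Linking may occur mainly within pentamers, and we will not add reagent to force a bridge across a face lacking suitable lysines.
6. Monomer and oligomer bands will be digested separately. Links from reduced monomer will be classed as intrachain. Since identifications are often missed, an interchain assignment will require extracted ion intensities showing that the link is absent from the monomer.

Finally, we will measure alpha carbon distances in the model, expecting most links to span about 26 Å or less. Outliers will be examined for flexibility, modeling error, or contaminating conformations. An interface will not be ruled out merely because it yields no links.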